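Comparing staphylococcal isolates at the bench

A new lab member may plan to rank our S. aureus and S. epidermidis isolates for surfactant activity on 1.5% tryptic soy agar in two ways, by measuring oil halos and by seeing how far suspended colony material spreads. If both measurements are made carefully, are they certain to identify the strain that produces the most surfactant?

No. Using both reveals activity that halos miss, since an S. aureus strain with a narrower halo than S. epidermidis can have the stronger extract. Which result better represents production is unresolved.

1. Spot 5 µL from three independent overnight tryptic soy broth cultures per strain on parallel plates, and incubate at 37°C. Replicates show how large a difference must be to count.
2. Mist one set with mineral oil at 24 hours, photograph immediately and measure the halos. This records activity around the colony.
3. Rinse unsprayed 18-hour colonies with water, then vortex each strain for 10 seconds in 500 µL of sterile water. This is the preparation in which the order is known to reverse.
4. Also suspend unrinsed 24-hour colonies at equal optical density, because handling might contribute to the difference.
5. Measure 20 µL drops after one minute on Parafilm M. Wider drops are more active, and water and 1% SDS provide reference points.
6. Rank each assay separately, because a combined score would hide disagreement. Whenever you call a strain the most active, state the assay.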